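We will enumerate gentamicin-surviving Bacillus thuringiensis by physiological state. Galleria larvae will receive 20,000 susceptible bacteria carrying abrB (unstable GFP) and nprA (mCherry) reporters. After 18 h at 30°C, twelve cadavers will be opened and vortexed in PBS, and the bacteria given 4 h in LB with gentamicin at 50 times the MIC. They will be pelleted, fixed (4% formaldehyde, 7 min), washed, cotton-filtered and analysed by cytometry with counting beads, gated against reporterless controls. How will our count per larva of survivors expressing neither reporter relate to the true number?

I first ask what makes a counted event a survivor. Gentamicin kills through the ribosome without promptly lysing most cells, so many dead rods will pellet, fix and scatter like living ones. Beads count them just as well, and reporterless controls only define darkness.

Would the corpses fall in the double-negative gate? Many should. Unstable GFP can decay once synthesis stops, damaged cells can leak either reporter, and already dark or dead cells stay dark. To be negligible, these would have to be rarer than dark survivors. At 50 times the MIC for four hours, I expect most susceptible, active cells to die. If, for illustration, 1% survive and only a tenth of the dead remain as dark particles, those already outnumber all survivors about tenfold.

Losses during recovery and filtration push the count down, but a rough severalfold loss is unlikely to offset that reliably.

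I therefore expect a substantial overestimate, possibly by orders of magnitude. I would wash out the gentamicin, sort unfixed cells by reporter class and plate known numbers, then multiply each class's colony-forming fraction by its bead-based count. Plating heated aliquots would distinguish spores. The classes would describe state after treatment, which may differ from that in the cadaver.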